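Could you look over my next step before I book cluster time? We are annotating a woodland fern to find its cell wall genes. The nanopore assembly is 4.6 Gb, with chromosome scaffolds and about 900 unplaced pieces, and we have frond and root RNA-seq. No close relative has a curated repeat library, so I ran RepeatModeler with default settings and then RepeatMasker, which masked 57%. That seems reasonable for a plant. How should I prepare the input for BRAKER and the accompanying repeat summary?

Add a dedicated tandem search before running BRAKER. RepeatModeler is aimed at interspersed elements, while RepeatMasker's built-in tandem detection favors short motifs. Most satellite sequence could still be exposed, however reasonable 57% looks. Here is what I would do.

1. Rebuild the library with LTR discovery enabled, add any curated Dfam families for your clade, and rerun RepeatMasker.

2. Make a working copy with interspersed repeats replaced by Ns, so they are not found twice.

3. Search that copy with standalone Tandem Repeats Finder, one job per scaffold, starting with `2 7 7 80 10 50 500 -d -h -l 10`. This step could change your total most. On one chromosome, raise the maximum period from 500 to 2000, and adopt that setting if it covers appreciably more.

4. Turn the hits into zero-based BED intervals and merge them, since an array often appears at several periods. Take their union with the RepeatMasker intervals and divide its length by assembly length. List the extra tandem bases on a separate row.

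5. Apply that union to the original assembly with `bedtools maskfasta -soft`. This is your BRAKER input.

6. Run HiTE too, and quote class percentages as ranges. Matching interspersed totals can conceal quite different classifications. Flag any best-guess TEclass labels as provisional.

7. Look for leftover periodicity in self dot plots of unmasked sequence. Plot tandem and interspersed density separately, watching chromosome ends, where arrays can exceed 100 kb.

8. Summarize the unplaced pieces separately. Check the taxonomy of long, nearly repeat-free ones before counting them in the denominator, as they may be bacterial.

9. Use your RNA-seq to confirm that the new mask largely spares coding exons.

I cannot predict your gain, and a tandem-poor fern may gain little. The benefit to gene prediction accuracy is unmeasured, so take that last check seriously.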